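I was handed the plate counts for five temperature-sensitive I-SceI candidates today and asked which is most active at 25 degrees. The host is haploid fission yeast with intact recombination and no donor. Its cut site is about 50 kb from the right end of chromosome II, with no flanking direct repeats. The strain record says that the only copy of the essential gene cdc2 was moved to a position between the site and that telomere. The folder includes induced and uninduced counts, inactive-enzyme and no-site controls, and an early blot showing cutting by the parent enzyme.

My first question is whether a cell can live without the DNA beyond this cut. In an ordinary strain, a break in this region can be nearly harmless. The tip is discarded, degradation reaches a repeat farther in, and recombination supplies a new end. Survival would then tell me little about the enzyme.

Here, though, the only cdc2 gene is on that tip. A cell that rebuilt its end in that way would have lost a gene it needs to divide, and it would never form a colony. That route cannot inflate these counts, so I can analyze them as a standard killing assay.

I will divide induced by uninduced colony-forming units for each candidate at 25 degrees, and then divide by the no-site ratio at the same temperature. I expect the inactive enzyme to come out around one. The candidate with the smallest value is the most active, provided that the gap exceeds the scatter between replicates. If the leaders are all at the detection limit, I will ask for a shorter induction.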